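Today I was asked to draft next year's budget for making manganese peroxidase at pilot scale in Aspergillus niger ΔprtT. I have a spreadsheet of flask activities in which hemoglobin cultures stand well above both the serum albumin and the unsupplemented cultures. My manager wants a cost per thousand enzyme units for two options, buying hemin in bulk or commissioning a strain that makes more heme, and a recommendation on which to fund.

Both options assume that heme caused the gain, and this spreadsheet cannot show that. Albumin understates what protein can do. Heme-free soy or milk can rival hemoglobin even in a ΔprtT host, and hemin may yield no extra enzyme. I could be pricing two useless purchases.

I will request one four-day run with daily assays before recommending either. It needs dose ranges centred on 5 g/L soy protein and 7.5 g/L skim milk, both from autoclaved stocks. The comparators are filtered hemoglobin, no supplement, and fresh hemin with and without protein, all with 5 g/L casamino acids.

The deciding number is (protein − control)/(hemoglobin − control), using blank-corrected activities matched for time and protein dose. If it is close to one or higher, soy or milk becomes my base case, and strain money goes toward proteolysis and secretion. Heme gets funding only if hemin helps. Results conflict between laboratories, so the budget must rest on our own titres.

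Cost per thousand units is then 1,000 × cost per litre ÷ recovered units per litre, counting the extra purification that soy or milk requires.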